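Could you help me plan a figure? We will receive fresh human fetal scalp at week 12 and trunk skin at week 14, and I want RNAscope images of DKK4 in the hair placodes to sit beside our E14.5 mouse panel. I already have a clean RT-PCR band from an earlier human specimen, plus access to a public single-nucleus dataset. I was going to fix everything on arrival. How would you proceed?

Keep some of that skin alive, because you will need to make your own positive control. DKK4 will probably be undetectable in your native human placodes, despite their expression of other WNT targets. Your band does not change that expectation, since endpoint PCR picks up amounts too small to see in a section.

1. Look at raw DKK4 counts and the fraction of positive placode nuclei in the public data. To choose companion markers, multiply average log2 fold change by the ratio of the positive fraction in placodes to that in interfollicular epidermis. Genes scoring above 1.5 are worth staining.

2. Divide each specimen into three pieces and fix one immediately. Only this piece tells you about native expression, because culture itself raises DKK4.

3. Place the other two on filters in DMEM with 5% fetal bovine serum at 37°C. Give one 250 ng/mL WNT3A plus 500 ng/mL RSPO2, and give the other vehicle. Fix both after about 20 hours.

4. Stain all three for DKK4 in one run. Include EDAR on the same or adjacent sections to establish that placodes are present and their RNA is preserved. FGF20 or SHH would also serve.

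5. Run the mouse skin with its own probe, and build a figure with four panels. Expect strong signal in mouse placodes, background in uncultured human skin, weak signal with vehicle and a clear increase with stimulation.

6. Read the stimulated piece first. If it is blank, sort out the probe and stimulation before interpreting anything. If it stains and the native EDAR-positive placodes do not, write that DKK4 was below detection.

This expectation rests on limited evidence from the first two trimesters, so your controls matter. Avoid claiming that the gene is never expressed or has no role, since trace or brief expression could escape you.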